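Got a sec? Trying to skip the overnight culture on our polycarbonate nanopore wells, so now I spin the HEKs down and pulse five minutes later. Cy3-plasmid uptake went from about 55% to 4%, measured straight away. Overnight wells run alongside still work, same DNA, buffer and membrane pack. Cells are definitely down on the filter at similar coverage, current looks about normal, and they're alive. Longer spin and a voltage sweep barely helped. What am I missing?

You're most likely missing the seal. Spinning puts HEKs on the filter, but five minutes later they're still round and barely attached to polycarbonate, whether bare or PVP-treated. Overnight cells flatten over the pores, which focuses the field on their membrane and lets plasmid be driven straight in. With a gap underneath, current leaks around the cell, and extra voltage or spinning won't close it. Total current can look normal because much of it passes through uncovered pores anyway.

To keep the five-minute wait, change the surface. Ask a cleanroom to coat the membranes with about 12 nm of alumina by atomic layer deposition at 90°C, which narrows pores by about 24 nm. Alumina can greatly improve delivery, probably because cells grip and seal sooner. That's less certain for HEKs, so compare coated and uncoated wells at five minutes.

If you can wait, coat with poly-D-lysine for grip or fibronectin (about 10 µg/ml) for spreading, though don't count on fibronectin within minutes. Spin as usual, then give them 30 minutes, 1, 2 and 4 hours in complete medium at 37°C before changing to pulse buffer. Run an overnight well alongside. If uptake climbs as they flatten, you have your answer and your minimum wait, probably a couple of hours.

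The harvest may contribute too, since trypsin strips adhesion proteins, so compare cells lifted with EDTA alone. Also try propidium iodide in a spare well, against an unpulsed control. Good dye entry with little Cy3 means they're porating, but contact is too poor for plasmid transfer. Poly-D-lysine can trap DNA, so rinse well and check that Cy3 is inside the cells.

If neither route works, stay with overnight seeding, or use cuvette electroporation when you need same-day suspension cells.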